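When does a total deserve the name we give it? The solid that calcium precipitates from a mild seaweed extract is often weighed as alginate. It also contains other polysaccharides, so the yield can be far too high.

Similarly, acid released by cells with respiration blocked is read as glycolysis. Yet sugar-free cells give a signal too, probably from overestimated acidification or an unidentified source. Both labels conceal extra contributors.

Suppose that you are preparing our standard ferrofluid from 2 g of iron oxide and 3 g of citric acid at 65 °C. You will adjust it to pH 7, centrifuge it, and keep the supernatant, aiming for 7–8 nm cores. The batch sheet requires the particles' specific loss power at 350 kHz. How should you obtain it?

Total iron would be another such label. Like the precipitate or the acid signal, it includes more than its supposed source. This treatment often leaves about half the iron as complexes and ultrasmall fragments that produce almost no heat, so the particles would be underrated roughly twofold. No counterpart of the sugar-free well will help, because a particle-free blank contains no etched iron. Measure the magnetic oxide directly in every batch.

1. Freeze a known volume of final fluid at 250 K and record its moment up to 5 T.
2. Subtract water and holder, and extrapolate the linear high-field region to zero field for m₀.
3. Confirm core size by electron microscopy. Calculate c = m₀/(σ × aliquot volume), using σ ≈ 50 A·m²/kg for 7–8 nm.
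4. Divide heating power by c × heated volume.
5. Cross-check by reporting the magnetic fraction, 0.70c divided by total iron concentration.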